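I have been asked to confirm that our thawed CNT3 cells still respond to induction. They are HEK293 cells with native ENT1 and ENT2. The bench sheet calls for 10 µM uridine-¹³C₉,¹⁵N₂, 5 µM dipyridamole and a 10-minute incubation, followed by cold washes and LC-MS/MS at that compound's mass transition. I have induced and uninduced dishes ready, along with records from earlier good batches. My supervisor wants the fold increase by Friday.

Is there any reason to change the inhibitor? Dipyridamole can narrow an induced/uninduced ratio when the analyte is ordinary uridine. The mass spectrometer then measures the cells' own uridine along with the dose, and blocking both exits may trap enough to inflate the control. That mechanism is unproven, but in such an assay I would compare dipyridamole with 50 nM nitrobenzylthioinosine and with no inhibitor.

My substrate, however, is eleven mass units heavier than the uridine cells make. Whatever they retain of their own will not appear in the transition I am quantifying. Dipyridamole can do its usual job of limiting entry and escape of the labelled compound through ENT1 and ENT2, so I will follow the sheet.

I will equilibrate the dishes in warm sodium buffer, incubate for 10 minutes, wash four times in ice-cold buffer and extract with methanol. Parallel dishes will give me protein, and I will include the routine substrate-free blank. Then I will divide the induced rate by the uninduced rate and judge that against our earlier good batches.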